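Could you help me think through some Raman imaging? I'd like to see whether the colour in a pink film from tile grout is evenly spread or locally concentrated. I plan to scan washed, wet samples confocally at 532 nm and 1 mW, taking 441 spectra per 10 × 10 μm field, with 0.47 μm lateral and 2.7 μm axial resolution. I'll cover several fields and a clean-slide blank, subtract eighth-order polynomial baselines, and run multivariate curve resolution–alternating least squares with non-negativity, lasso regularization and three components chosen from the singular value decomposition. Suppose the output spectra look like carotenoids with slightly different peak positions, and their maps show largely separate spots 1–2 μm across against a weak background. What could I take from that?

Your laser dose is the first thing I would weigh. One milliwatt over roughly 0.2 μm² is about 500 kW/cm², and resonantly excited carotenoids can bleach within a typical dwell time. With 0.5 μm steps, you also partly pre-expose the next pixel. However, every pixel gets a similar dose, so a uniform film would look uniformly dim or show scan-direction streaks. It would not readily give compact spots three or four pixels wide. A quick rescan will show how much you lose.

The analysis also deserves thought, because lasso favours separate maps and suppresses weak backgrounds. Resonant carotenoid bands are usually strong, though, and much narrower than your polynomial's undulations. You can check the contrast by mapping the raw band near 1510 cm⁻¹, and check the shifts in raw spectra from individual spots. Washing should remove little pigment, since carotenoids are barely water-soluble.

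You could reasonably conclude that the carotenoid colour is locally concentrated. The spots are two to four times your lateral resolution and about the size of bacteria, so pigmented cells or small clusters are the likeliest source. The shifted peaks suggest different carotenoids or molecular environments, but do not establish three species or their relative pigment concentrations.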